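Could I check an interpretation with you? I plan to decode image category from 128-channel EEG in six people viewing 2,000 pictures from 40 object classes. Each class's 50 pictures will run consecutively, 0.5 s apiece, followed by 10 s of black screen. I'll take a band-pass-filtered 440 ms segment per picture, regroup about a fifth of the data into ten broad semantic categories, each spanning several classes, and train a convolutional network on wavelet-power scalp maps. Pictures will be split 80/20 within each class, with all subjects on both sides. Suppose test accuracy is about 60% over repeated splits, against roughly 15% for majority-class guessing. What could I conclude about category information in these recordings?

I'll start with the timescales. Each class occupies one 25 s block, and successive segments are only 60 ms apart. Alertness, muscle tone and electrode contact change over seconds to minutes, so segments within a block share a background state. Splitting pictures within classes puts training segments in the same block as virtually every test segment, often just a second or two away.

Could that background compete with the visual response? Category differences are roughly a microvolt or a few, against ongoing activity of tens of microvolts. Filtering removes slow voltage drift, but slow changes in alpha or muscle power survive, and wavelet maps capture exactly those.

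Does regrouping help? Each block still has just one label. A fifth of the data is about 2,400 segments, drawn from at most 240 subject-specific blocks, which a convolutional network could readily learn to recognise. Repeated splits preserve this shortcut, and the 15% baseline ignores it. I think it could plausibly supply the whole 45-point advantage.

So I couldn't conclude from 60% that these recordings carry category information, although they may. Block recognition is the likeliest main contributor. I would hold out entire classes, across all subjects, and test whether their broad category can be predicted, expecting accuracy to fall substantially. I would also rerun the original split with whole classes randomly assigned to ten meaningless groups, where similar accuracy would expose the shortcut. Since you haven't recorded yet, the best fix is to interleave classes randomly, with a different order per person, and test on separate runs.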